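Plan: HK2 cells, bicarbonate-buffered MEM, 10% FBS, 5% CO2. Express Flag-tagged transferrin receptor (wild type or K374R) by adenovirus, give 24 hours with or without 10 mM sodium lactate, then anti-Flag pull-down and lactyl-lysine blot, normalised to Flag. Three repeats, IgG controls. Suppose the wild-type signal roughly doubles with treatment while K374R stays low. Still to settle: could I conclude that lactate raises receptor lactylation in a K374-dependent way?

I picture the cell as the lactate arrives. Monocarboxylate transporters carry it in with protons within minutes, so I wonder whether I would really be measuring a response to pH or salt. But sodium lactate adds no acid to the medium, and bicarbonate with CO2 lets the cell correct any small internal dip quickly. The extra 20 mOsm or so is roughly 7%, which it readily accommodates. Neither seems likely to double lactylation a day later.

Would the cell still be exposed at harvest? It cannot plausibly consume most of 10 mM lactate in an ordinary culture volume, and it makes more itself. Free lactate escapes during washing, but a covalent mark should survive a prompt, cold harvest.

I also wonder whether the mutant looks low because the cell makes less of it. Normalising to Flag covers that, provided both Flag bands are clear and unsaturated, and a single conservative substitution is unlikely to wreck folding.

So yes, I could conclude that lactate treatment raises receptor lactylation, as detected by this antibody, in a K374-dependent way. I would need mass spectrometry only for the stronger claim that K374 itself carries the lactyl group.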